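A small lipid tail fastens many lamin proteins to the nuclear membrane. It can keep a mutant neatly at the rim even when the protein assembles poorly into its normal meshwork, so the microscope reports nothing wrong.

Binding tests can be equally reassuring. A fragment of the protein Alix touches its partner Gag in two places, and still captures it after a mutation destroys one contact. In each case, what survives hides what has failed.

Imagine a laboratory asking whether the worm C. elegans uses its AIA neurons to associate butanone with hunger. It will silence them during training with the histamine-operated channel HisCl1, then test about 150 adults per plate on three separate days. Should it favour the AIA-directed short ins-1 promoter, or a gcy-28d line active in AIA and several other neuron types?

The tidier option cuts one connection to an outcome that may have several, inviting a falsely normal result. Here learning is the reassuring signal, and other neurons are probably the lipid tail or second contact. AIA would appear irrelevant. Indeed, the restricted driver leaves learning intact, while the broad line almost erases it.

The laboratory should keep the broad line and establish its defect with 10 mM histamine during training. It should then remove the silencer from AIA by expressing sense and antisense HisCl1 RNA from the long ins-1 promoter, checking the knockdown's reach against GFP. Recovered learning would place AIA within the responsible circuit.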